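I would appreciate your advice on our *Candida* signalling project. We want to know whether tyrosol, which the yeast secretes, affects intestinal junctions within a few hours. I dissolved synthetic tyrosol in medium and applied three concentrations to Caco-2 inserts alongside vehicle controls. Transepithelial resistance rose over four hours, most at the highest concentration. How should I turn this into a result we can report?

The standard approach is to read higher resistance as a tighter barrier, and its weakness is that other things can raise the number too. Living yeast do so for the first six hours or thereabouts, possibly by blanketing the epithelium, and can disguise failing junctions. A co-culture would therefore need a permeability tracer as its primary measurement.

You applied a dissolved synthetic compound, however. Your wells contain no organisms to settle or grow, so carry on with the resistance analysis.

Deduct the empty-insert value from each reading and multiply by the growth area. Express each insert as a percentage of its own baseline, then compare each concentration with vehicle at the same time point. Confirm that pH, temperature and any solvent were matched, and replicate on separate cell passages.

If the pattern holds, report that tyrosol increased the electrical tightness of the monolayers in a concentration-dependent way over four hours. Keep the claim to tyrosol itself, since whole *Candida* may act quite differently.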